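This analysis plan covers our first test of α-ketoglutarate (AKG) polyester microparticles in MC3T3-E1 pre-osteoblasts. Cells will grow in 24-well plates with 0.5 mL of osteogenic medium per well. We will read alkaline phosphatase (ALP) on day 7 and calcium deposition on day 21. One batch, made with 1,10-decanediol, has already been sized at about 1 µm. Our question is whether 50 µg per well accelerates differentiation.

The existing batch cannot answer this alone, because decanediol particles tend to suppress ALP, and we could wrongly blame AKG. Our lead material will instead use 1,8-octanediol, which these cells tolerate better and whose particles promote differentiation. Equal masses of it and AKG will react for 36 hours under vacuum at 120 °C, without catalyst.

The main contrast will be octanediol against decanediol at matched size and dose, over a range bracketing 60 µg per well. We will declare benefit only if ALP and calcium both surpass untreated cells, free diol and equally sized PLGA particles.

We will not dismiss diol effects by calculation. The proposed 100 µg/mL, divided by the repeat-unit mass of 284, gives at most 0.35 mM decanediol. Free decanediol slows growth at roughly 1 mM, but particle uptake may raise exposure within cells. Because that mechanism is unproven, proliferation will be measured with both particles and free diols.

Secondary analyses will cover smaller particles, titrated separately, and cytokines in resting and lipopolysaccharide-stimulated macrophages. We expect decanediol to heighten the stimulated response and octanediol to change little.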